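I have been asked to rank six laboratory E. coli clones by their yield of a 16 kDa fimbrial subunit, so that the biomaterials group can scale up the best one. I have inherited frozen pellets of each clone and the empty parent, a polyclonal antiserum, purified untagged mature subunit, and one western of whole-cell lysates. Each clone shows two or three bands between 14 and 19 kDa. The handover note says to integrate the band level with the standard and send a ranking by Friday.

First I need to mix purified subunit into parent lysate and see where it runs, since that decides which band I measure. Lysate can hold a small protein above its purified counterpart. If I draw my boxes level with the pure standard, I could rank the clones on a fragment or a cross-reacting protein.

I will check that the pellets came from matching cultures, equalise cell equivalents, and add the spike before the sample buffer, at roughly the clones' signal strength. My lanes will be pure subunit, spiked parent, the six clones and unspiked parent. The band to integrate is the one that matches the spike and is absent from the unspiked parent. If two candidates are close, I will spike that clone's lysate and see which strengthens.

I only know of this slowing for CfaB in one gel system, so my first two lanes must tell me whether it happens here. Repeat runs will set my position tolerance. Then I can rank unsaturated signals per cell equivalent. The group needs assembled fibres, so I will also check the winner by immunogold microscopy.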